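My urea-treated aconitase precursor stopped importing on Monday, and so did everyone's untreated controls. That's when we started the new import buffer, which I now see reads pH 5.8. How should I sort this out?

The buffer is almost certainly the cause, since pH 5.8 is far too acidic for import and everyone's controls failed together.

- Confirm the reading on a freshly calibrated meter, and tell everyone to stop using that batch.
- Remake it rather than titrating, in case something else is wrong. Bring it to your protocol's pH, usually 7.2 to 7.4, with KOH, and recheck after adding everything. Unadjusted MOPS or HEPES free acid and unneutralized ATP are the usual culprits.
- Import an untreated control into freshly thawed mitochondria in both buffers, with and without valinomycin.

Once the control works, retry aconitase unchanged and repeat the experiments run since Monday. If the remade buffer also fails, replace the ATP and NADH, then try another mitochondrial batch.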